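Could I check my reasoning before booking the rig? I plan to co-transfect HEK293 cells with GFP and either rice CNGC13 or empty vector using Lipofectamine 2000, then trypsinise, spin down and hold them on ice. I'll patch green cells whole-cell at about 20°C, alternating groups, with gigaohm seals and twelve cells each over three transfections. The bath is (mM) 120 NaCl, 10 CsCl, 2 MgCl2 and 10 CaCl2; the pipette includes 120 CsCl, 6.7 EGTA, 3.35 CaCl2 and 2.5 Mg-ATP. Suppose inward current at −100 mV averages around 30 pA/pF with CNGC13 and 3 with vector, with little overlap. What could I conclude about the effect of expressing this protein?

Let's put the currents into absolute units. For a HEK293 cell of roughly 15 pF, we have about 450 pA with CNGC13 and 45 pA with vector. At −100 mV, that leaves about 400 pA, or 4 nS, to explain.

Could leak supply it? A 1 GΩ seal passes about 100 pA at that voltage, and a 5 GΩ seal passes 20 pA. Leak could therefore explain much of our control current, but to explain the difference, seals would have to deteriorate to roughly 250 MΩ consistently in the CNGC13 group alone. With gigaohm seals, alternating recordings and little overlap across three transfections, that is unlikely.

Next we can set the host's own channels beside the signal. Caesium suppresses potassium currents, Mg-ATP restrains TRPM7, and half-loaded EGTA holds free calcium at roughly 100 to 200 nM near neutral pH, too low to activate calcium-dependent channels strongly. More importantly, our vector cells experience the same lipid, GFP, trypsin, ice and solutions. Whatever those contribute is already in the 3 pA/pF, and would have to be ten times larger to match the signal.

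Does anything run out? If calcium carried all 450 pA into a cell of roughly 2 pL, we would add about 1 mM per second against 3.35 mM free EGTA. Brief steps are fine, whereas holding there for seconds could recruit calcium-activated currents. Even that would follow from an influx caused by expression, so it would affect the size of the effect without undoing the comparison.

We could conclude that expressing CNGC13 increases inward current density about tenfold, by roughly 27 pA/pF at −100 mV, under these conditions. That is consistent with it forming a channel, although identifying the permeant ion or proving that it forms the pore would take ion substitution or pore mutants. For the question you are asking, go ahead and book the rig.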